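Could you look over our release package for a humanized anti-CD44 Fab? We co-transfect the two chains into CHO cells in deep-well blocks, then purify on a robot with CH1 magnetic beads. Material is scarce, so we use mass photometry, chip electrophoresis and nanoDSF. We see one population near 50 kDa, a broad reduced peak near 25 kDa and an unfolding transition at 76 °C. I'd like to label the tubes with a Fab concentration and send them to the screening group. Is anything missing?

Data like these arise whenever cells secrete a stable, disulfide-linked pair of 25 kDa chains containing CH1. Fab qualifies, but so do two copies of Fd (VH-CH1). Certain humanized heavy chains escape retention by the chaperone BiP and leave the cell as homodimers, even with light chain available. Your instruments would confuse the two just as SEC-MALS and slab gels do, so your label could count inactive protein.

Here is my plan.

1. Spend your spare material on non-reduced intact LC-MS, which is the deciding measurement. Compare the spectrum with calculated Fd–light, Fd–Fd and light–light masses, subtracting 2 Da per disulfide and allowing for modifications.
2. Add a well transfected with heavy chain alone. Plentiful dimer on the beads shows susceptibility, though it cannot measure contamination in your batch.
3. If Fd–Fd appears, resolve the reduced chains and obtain their calibrated molar Fd:light ratio, R. With only Fab and homodimer present, the homodimer fraction is (R−1)/(R+1).
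4. Remake affected material with more light-chain plasmid, then recheck mass and binding.

Meanwhile, describe the contents as Fab, Fd homodimer or a mixture.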